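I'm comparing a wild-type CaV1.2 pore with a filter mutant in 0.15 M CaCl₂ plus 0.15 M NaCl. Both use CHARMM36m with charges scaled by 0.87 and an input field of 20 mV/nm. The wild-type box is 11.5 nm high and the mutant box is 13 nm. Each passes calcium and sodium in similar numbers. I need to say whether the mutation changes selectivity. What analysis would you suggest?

Crossing counts arise from competition in the filter under a particular driving voltage. Normally two calcium ions sit there, obstructing sodium until another calcium pushes one onward. Around 200 mV, a simulated pore can lose this preference, so a selective channel and a defective one may look alike.

Your effective voltages, from scaling factor × field × box height, are about 200 and 226 mV. They are both too high for this question, and they do not match.

Rerun both pores at 100 mV, using 10.0 mV/nm for the wild type and 8.8 mV/nm for the mutant. Allow tens of microseconds each, spread over independent runs. Add NaCl-only controls, and compare sodium conductance and filter occupancy to see whether calcium blocks each pore.

Then compare the Ca²⁺/Na⁺ ratios with their counting intervals, keeping the old counts separate. An intact wild type should favor calcium by tens to one, though that expectation rests on limited modeling. Your present results cannot show that the mutation is harmless, or that real channels lose selectivity at 200 mV.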